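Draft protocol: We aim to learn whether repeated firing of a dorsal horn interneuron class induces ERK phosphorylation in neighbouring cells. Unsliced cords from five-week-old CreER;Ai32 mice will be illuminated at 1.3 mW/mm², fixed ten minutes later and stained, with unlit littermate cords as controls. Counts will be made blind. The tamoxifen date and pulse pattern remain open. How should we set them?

Comments: An inducible protein delivers the stimulus, and nothing in the endpoint shows whether it worked. Because such proteins take time to reach an effective level, an early experiment can yield a convincing negative from a treatment that was never delivered.

Here, fixed sections could display labelled interneurons although none had spiked, and you would conclude that their activity leaves ERK untouched. In one dorsal horn line at this intensity, Ai32 responses are subthreshold a week after tamoxifen and become functional at about three, probably as opsin accumulates.

Both the interval and the rate must therefore be set by whether the cells fire. Even constitutive Nts-Cre cells often miss pulses at 2 Hz in this preparation, although calretinin cells follow 10 Hz in slices with other lighting.

1. Give tamoxifen at postnatal day 14 to all animals.
2. In pilot cords at five weeks, measure photocurrent at −70 mV with a 500 ms step.
3. From rest, score spikes to 5 ms pulses at 0.1, 2 and 10 Hz.
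4. Stimulate the staining cohort at a rate followed throughout the intended train.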